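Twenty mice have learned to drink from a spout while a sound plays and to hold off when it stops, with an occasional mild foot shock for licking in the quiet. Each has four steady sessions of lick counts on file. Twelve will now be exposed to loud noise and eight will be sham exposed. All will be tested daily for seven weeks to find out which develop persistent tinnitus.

A tally made with the shocker switched off would count healthy mice as having tinnitus. To see why, write the silent licking rate roughly as

L = pS + (1 − p)Q,

where p is the fraction of silences heard as sound, S is licking during sound, and Q is licking during recognized silence. A rise in L reveals p only if S and Q hold still. Punishment keeps Q low, so removing it raises L even when p is zero.

Therefore, continue the final training schedule and current in every mouse. Shock at most half of silent licks, never in the first two seconds, with limits of two shocks per preceding sound band and ten per session. Punishment this sparse can hold Q down without erasing tinnitus-like licking.

Compute L separately for each preceding band. Call a mouse positive if any band consistently exceeds its upper baseline limit through weeks five to seven, with S unchanged.

These settings come from rats, so confirm that sham mice stay within their cutoffs. Apparent recovery could still be relearning.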